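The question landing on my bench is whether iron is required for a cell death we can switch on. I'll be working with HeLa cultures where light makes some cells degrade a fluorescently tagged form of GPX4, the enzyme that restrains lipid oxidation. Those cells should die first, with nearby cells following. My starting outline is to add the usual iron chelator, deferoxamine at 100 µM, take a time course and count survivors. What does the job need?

A rushed answer would say that iron matters for spread but not for the initial death. That is how this HeLa system looks with 100 µM deferoxamine, which protects nearby cells while the triggered ones die. With 100 µM 2,2′-bipyridyl, a chelator that gets through membranes, both survive. I'd be mistaking a reagent's limitation for biology.

Since the picture changes from one lab to another, I want to see both compounds on our cells. That makes six conditions on one plate: vehicle and the two chelators, each in light and darkness, all with 0.1% DMSO. I'll try a 30–60 minute head start and leave the compounds on.

I must map the tagged cells first, while they still fluoresce. They get one death curve and their neighbors get another, or reduced spread could pass for a little rescue everywhere.

If deferoxamine protects our triggered cells, I'll keep it. If only bipyridyl does, I'll make sure GPX4 still goes away and, given that bipyridyl binds other metals, look for rescue by the lipid antioxidant ferrostatin-1 at 3–5 µM. With those in hand, I'll adopt bipyridyl.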